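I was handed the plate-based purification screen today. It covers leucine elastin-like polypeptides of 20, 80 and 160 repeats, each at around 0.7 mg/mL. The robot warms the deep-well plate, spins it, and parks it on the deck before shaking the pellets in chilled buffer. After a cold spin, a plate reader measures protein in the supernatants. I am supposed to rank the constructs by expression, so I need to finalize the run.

I must add bath sonication on ice before the cold spin, starting with 30 minutes. The 20-repeat chain can stay aggregated well below its assembly temperature, particularly above roughly 0.4 mg/mL, while the longer ones redissolve. With shaking alone, it could pellet and look poorly expressed.

I'll also shorten the heating and chill the pellets immediately, because the deck counts as warm. Other groups' experience is mixed, so I'll run supernatants and pellets from spare wells on a gel before trusting any ranking.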